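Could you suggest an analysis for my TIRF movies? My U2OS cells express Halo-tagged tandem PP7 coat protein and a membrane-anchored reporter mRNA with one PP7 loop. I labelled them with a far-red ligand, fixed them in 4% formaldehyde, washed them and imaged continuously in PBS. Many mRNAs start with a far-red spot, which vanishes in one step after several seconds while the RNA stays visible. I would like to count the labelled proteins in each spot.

Your cells were fixed before imaging, so the coat protein is crosslinked in place. In living cells it leaves a single loop within seconds and is replaced, despite nanomolar affinity in vitro. There, a vanishing spot usually means dissociation, and timing visits takes sub-second frames. Fixation has stopped that exchange, so read your drops as photobleaching and count steps as usual. Subtract local background, fit steps to each intensity trace, and tabulate the number per spot. One step means one fluorescent protein, with the usual allowance for incomplete labelling.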